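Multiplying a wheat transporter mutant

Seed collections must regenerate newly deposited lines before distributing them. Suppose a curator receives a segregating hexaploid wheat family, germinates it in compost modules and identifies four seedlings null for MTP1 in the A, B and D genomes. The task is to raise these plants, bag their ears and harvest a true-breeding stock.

Such plants require severe zinc restriction from the seedling stage. Remove all compost by washing the roots, then pot into matching volumes of perlite and sand. Until maturity, irrigate three times per week with a solution providing 0.005 µM ZnSO₄ and all other nutrients.

Routine culture fails because the mutant's nodes cannot hold zinc back. Even unenriched compost can cause total sterility in both sexes, and soil half as rich in zinc still leaves bagged ears empty. Experience with this procedure is narrow, so check each new line's seed set against wild-type siblings.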